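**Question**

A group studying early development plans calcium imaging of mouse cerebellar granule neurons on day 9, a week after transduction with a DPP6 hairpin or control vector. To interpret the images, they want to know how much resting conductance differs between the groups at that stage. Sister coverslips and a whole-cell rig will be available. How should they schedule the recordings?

**Model answer**

Measuring cultures that are still developing can pass off lateness as incapacity, as when mouse blood-brain barrier models are judged leaky days before they seal. The mistake requires an early value to stand in for an eventual one. Thus recordings at days 8–10 understate what DPP6 knockdown does in mature granule neurons, a question that calls for days 14–18.

This group makes no such substitution. It wants the difference on day 9, and a small difference then would be a correct answer. It should patch sister coverslips on day 9, the usual week after transduction, alternating knockdown and control cells and calculating G = ΔI/ΔV from small steps near rest.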